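A pharmacologist would naturally assume that a drug's solvent merely carries it. Yet DMSO mixed with polyethylene glycol can curb bacterial growth and inflammation in infected mice. Animals given solvent alone are already partly treated, so the drug's benefit looks small. Any control with activity of its own can shrink an effect in this way.

**Exercise.**

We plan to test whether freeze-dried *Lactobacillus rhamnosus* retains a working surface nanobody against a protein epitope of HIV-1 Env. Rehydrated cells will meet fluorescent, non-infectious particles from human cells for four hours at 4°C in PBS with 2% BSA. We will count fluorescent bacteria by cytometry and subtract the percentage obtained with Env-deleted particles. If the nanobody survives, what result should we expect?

**Solution.** The zero comes from a complex material that is only assumed to do nothing. If it produces signal by a separate route, real activity is subtracted along with it. Here Env-deleted particles correspond to the solvent, and their sticking to its therapeutic effect. Expect a deceptively small difference, which could be blamed on drying.

Env-deleted particles can adhere to these bacteria more than Env-bearing ones do without a nanobody, probably because producer-cell glycoproteins bind bacterial lectins. Albumin does not occupy those sites. A solvent can be replaced, but here we change the buffer. Add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to samples and controls. With undried cells, this lowers the background roughly four- to sixfold and spares capture. Confirm it for dried cells by testing both particles on display and empty-vector strains, with and without sugar. Report capture as display minus empty-vector signal with Env-bearing particles.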